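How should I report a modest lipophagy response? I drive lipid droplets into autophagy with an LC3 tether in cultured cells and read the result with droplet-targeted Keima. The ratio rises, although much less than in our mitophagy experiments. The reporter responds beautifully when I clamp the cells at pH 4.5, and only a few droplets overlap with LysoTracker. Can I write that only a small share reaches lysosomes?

So far you can report only an acidified fraction. Lysosomes forced to take up droplets can become less acidic, which hides their contents from both Keima and LysoTracker, especially in induced cells. Your clamp shows that the probe works at pH 4.5, but those lysosomes may never get there.

Locate the droplets without relying on acidity. Collect z-stacks of tagged LAMP1 and a neutral lipid dye in separate channels, for induced cells and a matched nonbinding tether control. Put your ratio threshold at the 99th percentile of neutralized droplets. Then calculate, for each condition:

Fraction inside = (overall positive rate − free positive rate)/(LAMP1-enclosed positive rate − free positive rate).

If the denominator is tiny, just count enclosed droplets. If enclosed droplets nearly always score positive in every condition, thresholding is fine. You have to check, since the size of this bias hasn't been established.

Also look for exocytosis, using surface LAMP1 on intact cells and triglyceride in cells and serum-free medium at about six hours. Expelled cargo was delivered too, but your images omit it.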